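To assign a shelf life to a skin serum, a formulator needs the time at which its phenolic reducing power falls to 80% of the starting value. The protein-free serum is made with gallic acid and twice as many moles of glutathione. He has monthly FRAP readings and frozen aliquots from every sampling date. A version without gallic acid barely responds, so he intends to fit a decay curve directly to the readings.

Shelf life depends on P(t)/P(0), where P is the phenolic signal. The instrument instead records A(t) = P(t) + G(t) + E(t), where G is glutathione's slight response and E is the excess it produces alongside a phenol.

At twofold thiol, expect E to be about as large as P, often more than simple electron recycling predicts. It need not cancel in a ratio, because it need not shrink with P. Suppose P and E both start at 1 and G is negligible. If E holds steady, A reaches 80% when P is already 0.6. If glutathione oxidises first, A could fall with P intact.

E must therefore be eliminated chemically. Before adding FRAP reagent, mask each aliquot with mercury(II) acetate at about 2.5 moles per mole of thiol. Since thiol content changes during storage, try several doses and select the plateau without turbidity. Mercury is very poisonous and requires hazardous-waste disposal.

Only a few pure compounds support these figures, so check that the blank is unaltered and that masked fresh serum matches glutathione-free serum within about 10%. Then fit the masked readings and solve P(t)/P(0) = 0.80.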